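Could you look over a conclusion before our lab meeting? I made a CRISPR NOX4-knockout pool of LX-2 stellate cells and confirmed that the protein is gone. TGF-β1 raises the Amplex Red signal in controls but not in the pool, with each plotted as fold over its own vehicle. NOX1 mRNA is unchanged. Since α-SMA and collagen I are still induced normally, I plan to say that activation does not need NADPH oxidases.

Hold that claim, because fold changes hide a raised baseline. Knockouts can lose the TGF-β rise yet make more basal H₂O₂ through NOX1, whose expression stays flat while its partner p22phox climbs. Replot all four groups as H₂O₂ / (mg protein × hours). High, flat knockout output suggests another source. Immunoblot p22phox and the other partner subunits, then transiently silence NOX1 in your pool. If both H₂O₂ and marker induction fall, activation still needs an oxidase. Results differ between labs, so let these checks decide for your cells.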